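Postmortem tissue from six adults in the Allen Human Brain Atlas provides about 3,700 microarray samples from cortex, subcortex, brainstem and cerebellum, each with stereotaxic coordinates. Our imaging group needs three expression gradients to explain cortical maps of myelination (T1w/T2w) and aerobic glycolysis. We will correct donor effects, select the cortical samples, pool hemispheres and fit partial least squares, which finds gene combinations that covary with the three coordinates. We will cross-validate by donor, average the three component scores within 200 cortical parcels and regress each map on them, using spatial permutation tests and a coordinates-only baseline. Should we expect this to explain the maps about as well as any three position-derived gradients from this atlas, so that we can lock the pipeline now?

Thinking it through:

What will these components actually be rewarded for? Partial least squares will favour gene combinations that vary along straight spatial axes within cortex. The better it succeeds, the more the three scores resemble rotated coordinates. Yet T1w/T2w is high in separate motor, auditory and visual territories, with lower association cortex between them, and glycolysis is high in both prefrontal and medial parietal regions. Three roughly planar trends cannot capture those patterns well.

Would any other position-derived gradients share that limit? Not necessarily, because the training samples determine the gene weights. With subcortex, brainstem and cerebellum included, position is tied to large contrasts in cell composition, myelin content and developmental origin. Genes marking those contrasts also vary within cortex, where they need not follow straight lines. Their scores could therefore trace sensory and association territories even though they were learned from coordinates. Selecting cortex first discards that information. The whole-brain fit might instead mostly separate cerebellum from everything else, so its advantage is not guaranteed, but I cannot assume the two are equivalent.

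Are the donors a bigger problem? Six brains differ in RNA quality and coverage, and the imaging maps come from other people. Donor correction, cross-validation and parcel averaging address much of that, and the remainder would affect either fit. Pooling hemispheres also seems harmless, since cortical expression is largely symmetric.

Could smoothness produce a spurious match? The spatial permutations and coordinates-only baseline guard against that. However, they only show whether these gradients beat chance and geometry. The pipeline could pass both while explaining considerably less than another set from the same atlas.

I would not lock it yet. There is a real risk, more likely than not in my judgement, that cortex-only training leaves explanatory power unused. Fit the same three-component model to all the samples, score the same 200 parcels, and compare both versions on held-out donors using a criterion fixed beforehand. Then lock whichever explains the maps better.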